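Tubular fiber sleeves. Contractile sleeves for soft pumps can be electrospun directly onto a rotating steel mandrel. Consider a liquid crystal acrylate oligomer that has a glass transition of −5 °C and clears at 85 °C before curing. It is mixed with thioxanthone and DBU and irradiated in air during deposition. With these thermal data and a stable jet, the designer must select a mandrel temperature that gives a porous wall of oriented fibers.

A soft fiber continues to spread and relax until it gels, whatever the shape of its collector. The mandrel temperature should therefore be chosen to shorten that interval. Estimates from generic activation energies favor a cool surface, but they can point in the wrong direction. Moderate heat can improve both definition and alignment, probably because chains propagate faster, reactive ends meet more readily and oxygen interferes less.

Begin with the mandrel surface near 50 °C, heated by infrared lamp, and the surrounding air near 26 °C. Support rapid curing with 365 nm light at 0.4 W/cm², together with 8–16% thioxanthone and 12–20% DBU based on oligomer mass. Make a second sleeve without heating. After washing both in dichloromethane, judge fusion by electron microscopy and orientation by polarized microscopy.

This check matters because the benefit is of unknown size and the best temperature is not established. The advice may not carry over to materials that vitrify on landing, clear at low temperatures or already cure rapidly under nitrogen.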